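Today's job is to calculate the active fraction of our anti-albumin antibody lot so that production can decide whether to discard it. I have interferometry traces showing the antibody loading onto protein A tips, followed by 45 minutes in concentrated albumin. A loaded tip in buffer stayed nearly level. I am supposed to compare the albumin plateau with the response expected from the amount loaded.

Each trace records albumin gained minus material lost. Some antibodies leave protein A faster with antigen bound, which my buffer tip cannot reveal. The plateau could therefore be binding balanced by shedding, and I could condemn a good lot. Before calculating, I'll hold equally loaded tips in concentrated albumin, unrelated protein and buffer for up to two hours, alongside an unrelated antibody in albumin. If only the matching pair's raw trace falls faster than the reference, I'll abandon this plateau and compare the lot with a trusted one, coupling both covalently.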